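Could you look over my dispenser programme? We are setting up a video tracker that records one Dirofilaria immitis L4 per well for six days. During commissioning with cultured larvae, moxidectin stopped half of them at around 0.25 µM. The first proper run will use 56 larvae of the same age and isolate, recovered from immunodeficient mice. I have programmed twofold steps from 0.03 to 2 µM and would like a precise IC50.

Raise the range before you dispense, or you may film six days of moving worms. Larvae reared in culture are underdeveloped despite their activity, which probably explains why they are so easily paralysed. Those from a host can need over a hundred times more moxidectin, whether a camera or a person scores them.

1. Assign eight larvae each to vehicle and 0.25, 3, 10, 30, 60 and 100 µM. This reaches 400 times your commissioning value.
2. First image the strongest solutions in complete medium without worms, looking for precipitate. Equalise solvent across wells and quote nominal concentrations.
3. Track cultured larvae in the same run. The expected shift rests on little evidence, and tracker scores may behave differently from visual ones, so measure it yourself.
4. Fit the day-six percentage immotile to bottom + (top − bottom) × C/(IC50 + C), where C is concentration. Call the estimate approximate if there is no upper plateau. If no usable dose stops half the larvae, report the IC50 as exceeding the highest one.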